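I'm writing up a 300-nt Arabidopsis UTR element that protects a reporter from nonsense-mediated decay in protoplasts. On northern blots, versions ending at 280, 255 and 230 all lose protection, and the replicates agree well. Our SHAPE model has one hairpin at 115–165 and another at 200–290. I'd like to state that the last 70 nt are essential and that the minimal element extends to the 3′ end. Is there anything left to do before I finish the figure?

Hold that statement until you have tested some shorter RNAs. Your deletions all damage the final hairpin without eliminating it. What remains could interfere with a core lying upstream, and it would do so in every replicate.

1. Make constructs ending at 195, 188 and 181, followed by one at 110 that also drops the earlier hairpin. Use the whole cluster, because even a cut outside a stem can fail.

2. Convert normalized band intensities to (truncation − no element)/(intact element − no element). Define activity using the spread of your controls.

3. Draw the boundary at the shortest construct that reliably protects, and stop once deeper cuts through the next whole domain stay inactive. Should 181 work, the last 119 nt are dispensable in this reporter despite your three failures. Should nothing work, your present boundary holds.

4. Trim the 5′ side, combine both trims, and inhibit nonsense-mediated decay. Unprotected RNA should rise while the protected reporter stays level.

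Evidence for this kind of recovery is limited. If you see it, describe misfolding as a possible cause, since junction or spacing effects could also explain it.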